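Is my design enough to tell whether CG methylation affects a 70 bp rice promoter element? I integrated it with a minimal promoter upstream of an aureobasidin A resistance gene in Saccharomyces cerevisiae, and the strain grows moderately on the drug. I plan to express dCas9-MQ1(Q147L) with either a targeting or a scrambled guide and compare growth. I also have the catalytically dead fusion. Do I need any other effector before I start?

Growth differences in this assay arise when the enzyme changes the element's methylation and that alters expression of the resistance gene. The enzyme therefore needs unmethylated sites to work on. In agroinfiltrated leaves, the host may fill those sites first, so a targeted demethylase is needed there to avoid false negatives. Your host is S. cerevisiae, which has no DNA methylation of its own. Your methyltransferase design is right, and TET1 would add nothing.

Run central and terminal guides in separate strains, and compare each with the scrambled guide on aureobasidin A across at least eight colonies. Do the same with dead MQ1, since binding alone can alter transcription. Better growth specific to the targeted active enzyme suggests that methylation supports activity, while poorer growth suggests repression. Plates without the drug will reveal general growth defects. Also check that methylation inhibitors reverse the effect.

If nothing changes, use bisulfite sequencing to see whether methylation was deposited. Even if it was, the element might still respond in rice, whose regulators are missing from yeast.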